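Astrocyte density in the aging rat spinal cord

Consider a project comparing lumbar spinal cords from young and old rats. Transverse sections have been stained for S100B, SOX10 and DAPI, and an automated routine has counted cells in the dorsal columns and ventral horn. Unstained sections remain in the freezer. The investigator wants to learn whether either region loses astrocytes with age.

A quick reading of these counts could mistake loss of staining for loss of cells. Markers label only part of a population, and that part can vary over short distances. In the demyelinating mouse corpus callosum, S100B detects almost all GFAP-positive cells at the midline but may overlook a third laterally. Those proportions cannot be assumed for rat cord, so coverage must be measured before a marker is adopted.

Sections from both ages are stained together for GFAP, S100B, SOX10 and DAPI. Within each region, SOX10-negative cells are classed as GFAP only (G), S100B only (S) or both (B). The fraction detected is at most (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. The better marker has high, similar coverage at both ages, however awkward it is to segment, and it may differ between gray and white matter.

If GFAP is selected, each counted nucleus must belong to a stained cell body or its emerging processes. Results describe marker-positive astrocytes, and a claim of cell loss requires an independent marker, such as validated ALDH1L1.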